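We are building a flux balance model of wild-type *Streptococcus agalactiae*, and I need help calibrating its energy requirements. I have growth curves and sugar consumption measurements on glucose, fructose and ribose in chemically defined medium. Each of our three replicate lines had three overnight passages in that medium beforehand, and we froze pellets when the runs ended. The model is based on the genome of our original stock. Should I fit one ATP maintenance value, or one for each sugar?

Before fitting either, confirm that your measurements belong to the genotype you are modeling. One to three overnights in defined medium can enrich mutants of *fabT*, the fatty acid synthesis repressor gene. Your maintenance term could silently absorb any resulting change in growth.

Sequence *fabT* from the stock and directly from each pellet, without picking colonies. At double peaks, divide the mutant height by the combined heights to estimate the mutant share. Also look for overlapping traces from frameshifts. Clean reads can hide variants below roughly 15–20% each. The evidence comes from one strain background and recipe, and effects on sugar comparisons are unmeasured, so no correction factor exists.

If mutants appear, repeat the measurements. Raise three colonies overnight in Todd Hewitt, refresh them to OD600 0.4, wash twice in sugar-free defined medium, and start the assays immediately at 0.05. Fit rates after the first one or two doublings, and check *fabT* at the start and finish.

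With verified data, fit a shared maintenance value first, and split it only if the sugars deviate beyond replicate error.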